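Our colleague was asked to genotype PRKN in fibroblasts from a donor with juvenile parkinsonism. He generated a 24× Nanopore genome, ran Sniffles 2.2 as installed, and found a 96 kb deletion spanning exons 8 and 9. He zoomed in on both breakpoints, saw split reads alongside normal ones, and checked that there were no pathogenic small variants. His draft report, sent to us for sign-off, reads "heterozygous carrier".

The deletion is well supported, but the report should read "undetermined" because he has not examined depth across the gene. A larger deletion on the other allele could have been filtered out. Sniffles rejects deletions over 50 kb when central depth exceeds about 0.66 of flanking depth, which can happen to real heterozygous losses under patchy coverage.

The main revision is to zoom out. He should plot all of PRKN with a few megabases on both sides, in bins broad enough to quiet the noise in normal regions. Against his 24× baseline, each 12× represents one copy. Any broad rise needs assessment by depth or optical mapping, since large gains can stay uncalled even with looser filters and another aligner.

He should also rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, which can rescue a discarded deletion, and check additions for junction reads and agreement with the depth boundaries. Any second variant needs phasing by reads or optical mapping. We can approve "carrier" if the remaining exons show two copies and the rerun yields nothing credible.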